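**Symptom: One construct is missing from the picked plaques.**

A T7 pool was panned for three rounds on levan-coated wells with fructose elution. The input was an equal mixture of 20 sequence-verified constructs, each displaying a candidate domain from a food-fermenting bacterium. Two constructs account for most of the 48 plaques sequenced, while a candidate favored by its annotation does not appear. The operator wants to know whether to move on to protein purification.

**Action:** Go ahead and purify the two recurring domains. Three rounds are enough for this pool.

**Reason:** Absence after three rounds is uninformative when a binder starts extremely rare. At a provisional net enrichment of 10- to 15-fold per round, a clone at one in 10⁸ needs six or seven rounds to become easy to pick. Here, every construct began at 5%, or odds of 1 to 19. A single tenfold gain over the rest would give odds of 10 to 19, about a third of the pool. Even with no gain, the chance of finding a given construct among 48 plaques is 1−0.95⁴⁸, or about 91%. The missing candidate has probably lost ground to its competitors, and further panning would not reverse that.

**Follow-up:** Test the two proteins against levan in a multivalent binding assay, with blocker-only wells as a control. Enrichment alone does not demonstrate binding. If the missing candidate matters for other reasons, express and assay it directly, since poor display or slow phage growth can also cause a construct to drop out.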